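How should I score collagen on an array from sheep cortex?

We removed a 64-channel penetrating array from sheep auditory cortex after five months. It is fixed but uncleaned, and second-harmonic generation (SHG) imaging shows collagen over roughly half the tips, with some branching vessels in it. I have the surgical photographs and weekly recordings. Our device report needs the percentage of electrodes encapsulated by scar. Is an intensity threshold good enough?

Best answer: Match those vessels to your photograph of the cortex before insertion, and only then score anything. Normal pia contains fibrillar collagen, and it can come away with an array and cover tips that were in cortex. A threshold would count it as scar. Masking the vessels would still leave the collagenous membrane between them.

1. Collect tiled SHG stacks of the whole array, using side views to locate tissue at the base, shanks and tips.
2. Trace the vessels in the view facing the tips.
3. Use a photograph of the seated array to place the electrode grid on the pre-insertion photograph. Mirror your tracing, since the views face opposite ways, and overlay it. Vessels that follow the same paths identify the sheep's original pia. Check that shifting or rotating the tracing worsens the fit.
4. Examine recordings from the matched region. Either those tips never pierced the pia, or it moved over them later. Large spikes support penetration, with displacement at removal. Include the final weeks, because meningeal growth can slowly lift an array. Poor recordings leave the question open.
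5. Search separately for new growth, adding a nuclear stain if fixation was prompt. Highly cellular collagen that extends from the base along the shanks and lacks clear vessels suggests fibrosis, without proving it.
6. Report adherent tissue for each electrode as pial, probably fibrotic or unresolved. Leave pia out of the scar count, and calculate your percentage with and without the unresolved electrodes.

The evidence for vessel matching is thin and comes from human material, so take the shifted overlays seriously in sheep. A match also allows for some scar alongside the pia. If the vessels cannot be traced or the photographs are unusable, report collagen-rich adherent tissue whose origin and position in the living animal are undetermined.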